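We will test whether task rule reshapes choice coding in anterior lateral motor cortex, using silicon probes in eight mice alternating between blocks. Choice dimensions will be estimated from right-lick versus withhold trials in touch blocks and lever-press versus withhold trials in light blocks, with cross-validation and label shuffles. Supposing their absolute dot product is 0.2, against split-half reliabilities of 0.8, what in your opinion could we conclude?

The first thing I would ask is whether noise could explain such a low overlap, since imperfect estimates of the same axis will look partly misaligned. With reliabilities of 0.8, though, identical axes should give a dot product near 0.8. A rough correction for attenuation takes your 0.2 to only 0.25, or about 75 degrees. Reliability would have to be far worse to account for that, so the axes really do differ, assuming they come from the same stably recorded neurons.

The harder issue is what each axis measures. One contrasts licking with withholding, and the other contrasts lever pressing with withholding. The effector therefore changes whenever the rule does. Anterior lateral motor cortex is strongly involved in preparing and executing licks, and tongue and forelimb actions should recruit substantially different population patterns. Movement signals are likely to be among the largest components of a go-versus-withhold contrast, so they could easily produce the whole misalignment with no effect of rule. Subtracting withhold trials does not cancel them, and restricting analysis to the period before movement still leaves action-specific preparation. Touch versus light also changes with the block, although I would expect that to contribute less here. Cross-validation and shuffles show that the axes are reproducible, but cannot separate these causes.

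You could conclude that lick-versus-withhold activity in touch blocks and press-versus-withhold activity in light blocks lie along largely different dimensions. You could not conclude that the rule reshapes choice coding, because a fixed motor code predicts the same result. To test that, require the same response, such as a right lick, under both rules, present both stimulus types in both blocks, and match movements using video. Alternatively, cross rule with effector. Alignment well below the reliability ceiling for the same action across rules, after accounting for stimulus responses, would support your claim.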